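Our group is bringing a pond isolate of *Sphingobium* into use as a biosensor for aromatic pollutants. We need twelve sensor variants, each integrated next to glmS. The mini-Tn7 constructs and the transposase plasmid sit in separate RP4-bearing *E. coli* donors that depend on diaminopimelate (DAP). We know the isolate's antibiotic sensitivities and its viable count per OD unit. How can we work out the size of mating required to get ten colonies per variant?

A colony count is the product of the number of recipients plated, N, and the integration frequency, f. Ten colonies therefore require N = 10/f. If f were 10⁻⁷, you would need 10⁸ cells, but as f approaches zero, no practical scale is enough.

Now consider what sets f. Two nonreplicating plasmids must reach one cell, and transposase must act before they disappear. Donors with RP4 ought to handle delivery, yet this arrangement is erratic in *Novosphingobium* and can fail outright in wild-type *Rhodobacter sphaeroides*. An additional conjugal helper improves recovery in both. That effect cannot be derived, since its mechanism is unknown, and the modest evidence does not cover your isolate. Measure f as follows.

1. Prepare washed suspensions at OD600 3, including a DAP-auxotrophic helper with pEVS104.
2. To 1 mL of isolate, add 200 µL transposase donor, 400 µL sensor donor and 400 µL helper. Make matching mixtures without helper, and replicate both.
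3. Centrifuge at 4,000 × g. Leave the cells on antibiotic-free agar containing DAP at 30°C, initially for four hours.
4. Suspend each spot in 1 mL. Plate dilutions and the concentrated remainder with antibiotic, and count recipients on plates without it. Omit DAP throughout this step.
5. Correct for dilution and compute f = resistant CFU / total recipient CFU. An empty plate suggests only that f is below roughly 3/N.
6. Size the real matings from your lowest replicate. If the simpler mixture supplies enough, keep it.

If f remains too small, remove the need for two deliveries. Put constitutive tnsABCD on a pBBR1 plasmid in the recipient, grow under selection, and then introduce the transposon. This helps substantially in *R. sphaeroides* but would be a test in *Sphingobium*. Cure the plasmid by growing without antibiotic and patching for marker loss.

Finally, confirm each junction by PCR, measure sensor expression, and compare growth with the parent.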